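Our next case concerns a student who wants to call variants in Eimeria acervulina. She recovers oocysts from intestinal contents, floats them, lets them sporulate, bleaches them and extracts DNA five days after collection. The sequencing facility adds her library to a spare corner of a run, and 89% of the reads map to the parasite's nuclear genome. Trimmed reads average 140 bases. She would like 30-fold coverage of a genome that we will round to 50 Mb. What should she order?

She should order about 12 million reads from the library she already has, plus a margin for duplicates. Depth is the number of reads times their trimmed length times the nuclear fraction, divided by genome size. Turn that around, and thirty times 50 million, divided by 140 and then by 0.89, comes to about 12 million.

Now, some of you will have worried about those five days. Oocysts fresh from the gut can carry so much host and bacterial DNA that hardly any reads belong to the parasite, even after cleaning. When that happens, about five weeks in dichromate at room temperature can help enormously, probably because the foreign DNA breaks down.

But look at her mapping rate. Nearly nine reads in ten are already nuclear, and organelles will explain some of the remainder. There is almost nothing for storage to remove. I would not have assumed that from the bleaching alone, but she has measured it in the very library she will sequence. She can book the run today.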